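Anyone sequencing small RNAs would naturally assume that viral reads of 21 to 23 nucleotides are the cell's antiviral silencing RNAs. With the virus LCMV, however, other fragments, probably ends of viral messages, fall into that window and inflate the count. What exposes them is an extra G at one end.

A neuroscientist blotting brain extracts has similar trouble. The secreted form of amyloid precursor protein runs almost with the full-length form, so calling the band secreted overstates secretion. It takes an antibody against the cut end to distinguish them. Both researchers have given a name to a size that several things can share.

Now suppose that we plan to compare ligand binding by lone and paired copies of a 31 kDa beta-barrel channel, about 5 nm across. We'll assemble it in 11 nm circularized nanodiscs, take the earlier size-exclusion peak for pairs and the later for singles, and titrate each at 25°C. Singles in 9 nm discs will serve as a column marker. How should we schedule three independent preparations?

Before opening the calendar, ask where our two groups get their names. They come from size alone, which cannot tell us what a particle contains. Elution volume is our read length, and the peak we call singles is our supposedly secreted band.

But those samples were mixtures, whereas our labels would be exchanged outright. You couldn't deduce that from the analogy; it is a fact about this system. Three preparations would reproducibly credit singles with the behaviour of pairs.

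Here the two-copy discs elute later, probably because the second barrel displaces lipid inside a belt of fixed length. They even run with the 9 nm singles, so our marker would endorse the mistake. Schedule identification first. Keep the first preparation's peaks apart, and count barrels in cryo-EM class averages from each. Then, for every preparation, allow time for a calibrated gel, and double the channel-to-scaffold molar ratio to check copy number before titrating.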